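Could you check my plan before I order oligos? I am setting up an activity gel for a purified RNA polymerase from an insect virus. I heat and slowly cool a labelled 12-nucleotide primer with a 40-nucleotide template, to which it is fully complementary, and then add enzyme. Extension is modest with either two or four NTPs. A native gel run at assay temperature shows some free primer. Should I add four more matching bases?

Yes, lengthen the primer, anneal it with a slight excess of template, and confirm on a native gel that free primer decreases.

Extra matches can cause trouble when a primer pairs with only a few bases at a template end held rigidly by the polymerase. A primer reaching past the base in the incoming nucleotide site can then fail once the NTP matching that base is supplied, probably through competition. Your primer forms a long duplex before it meets the enzyme, so ordinary duplex stability is the right guide.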